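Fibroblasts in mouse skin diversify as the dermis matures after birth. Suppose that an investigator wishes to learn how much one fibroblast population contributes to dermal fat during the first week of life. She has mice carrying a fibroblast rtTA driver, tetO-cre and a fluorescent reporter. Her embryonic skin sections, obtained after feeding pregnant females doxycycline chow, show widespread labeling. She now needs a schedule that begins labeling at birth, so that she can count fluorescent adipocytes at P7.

Success in embryos does not guarantee success in newborns, because birth ends placental delivery. A suckling pup obtains dietary doxycycline only through milk, probably in inadequate amounts, and injecting the mother relies on the same route. Any progenitors left unmarked will make the contribution to fat appear too small.

The pups should therefore be dosed directly. After a pregnancy on ordinary food, each receives 100 mg/kg doxycycline intraperitoneally at P0 through a needle of 30 gauge or finer. At 10 mg/mL in sterile saline, this is 13 µL for a 1.3 g animal. The mother then eats 625 mg/kg doxycycline chow until P7, so labeling spans the whole week.

Support for this regimen is limited and comes from lung mesenchyme. Maternal dosing may suffice for a skin driver, so a pilot should compare chow alone with pup injection plus chow, using undosed animals to establish background. The deciding measurement is the fraction of driver-expressing fibroblasts that carry the reporter. Adipocyte counts can be interpreted once that fraction is known.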